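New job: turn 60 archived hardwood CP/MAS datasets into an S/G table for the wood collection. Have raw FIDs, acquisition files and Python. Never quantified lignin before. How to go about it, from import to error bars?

I'd fit all 60 with one constrained model, developed on five varied spectra. Avoid subtracting a softwood template, which can remove real syringyl signal.

1. Import with nmrglue, removing any Bruker digital filter. Group by contact time, recycle delay, field and spinning rate.
2. Apply about 30 Hz broadening, transform, phase, correct baselines and check referencing. Inspect every spectrum.
3. Fit 140 to 160 ppm with lmfit, using pseudo-Voigt peaks near 153 (S), 148.5 and 146.5 ppm (mostly G). Refine bounded positions, widths and shapes, then lock them within each group, varying only amplitudes.
4. Divide the 153 area by the other two combined, since each ring contributes two carbons.
5. Refit with added matching noise, alternative baselines and different starting lineshapes for error bars, which will exclude method bias and biological variation.

Label the results "apparent S/G", because phenolic syringyl also contributes near 148 ppm. Flag unextracted woods, where tannins interfere. Fitting's advantage may not hold everywhere, so if material survives, check several samples by HSQC, or by thioacidolysis, which tends to read higher.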